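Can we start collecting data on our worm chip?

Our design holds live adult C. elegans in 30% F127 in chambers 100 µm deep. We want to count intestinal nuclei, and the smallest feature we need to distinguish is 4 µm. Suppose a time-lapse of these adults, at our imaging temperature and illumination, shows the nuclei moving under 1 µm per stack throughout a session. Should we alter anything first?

Stack quality depends on how far the target moves during acquisition relative to the detail required. Adults can crawl roughly 100 µm per five seconds in set F127, or 25 µm with 40 µm spacers. That calls for brief sessions in gel with 30 µm spacers, leaving 1–2 µm at mid-body and tail, plus a moving nose. But results vary among labs, so a local time-lapse decides. Yours would put movement well below your 4 µm feature under real imaging conditions. Start collecting on the chip without adding compression.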